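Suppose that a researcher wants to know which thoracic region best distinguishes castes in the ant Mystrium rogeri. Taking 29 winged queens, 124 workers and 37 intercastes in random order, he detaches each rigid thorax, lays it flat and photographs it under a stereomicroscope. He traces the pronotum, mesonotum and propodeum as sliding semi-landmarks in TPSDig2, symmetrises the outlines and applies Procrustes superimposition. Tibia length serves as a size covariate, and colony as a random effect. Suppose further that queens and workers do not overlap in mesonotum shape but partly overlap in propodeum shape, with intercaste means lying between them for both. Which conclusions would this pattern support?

An outline from a photograph depends somewhat on tilt and lighting, so it is worth asking whether imaging could produce this pattern. A rigid, detached thorax laid flat should vary little in pose, and a five-degree tilt foreshortens a flat outline by only about 0.4%. Surface curvature adds some error, but symmetrising removes much of the effect of sideways roll, Procrustes superimposition removes position and scale, and random order spreads lighting drift across castes. What remains should be small beside the difference between a flight-bearing and a wingless mesonotum, and would tend to blur the groups.

Size or colony differences could also resemble caste differences, but the tibia covariate and colony effect address these, and wing-related anatomy readily explains the separation.

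You can reasonably conclude that the mesonotum distinguishes queens from workers better than the propodeum does, consistent with its role in anchoring flight muscles. Calling it the best of all three regions requires the pronotum result, which isn't given. Intercastes are intermediate on average in both reported regions, although those means don't establish that every individual is intermediate or that intercastes form a separate group.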